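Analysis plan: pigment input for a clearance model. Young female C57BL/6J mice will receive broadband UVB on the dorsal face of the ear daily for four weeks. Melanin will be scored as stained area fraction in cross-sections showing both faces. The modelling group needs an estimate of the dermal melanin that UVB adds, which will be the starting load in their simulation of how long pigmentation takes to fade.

The starting load will be estimated against matched, unirradiated mice. Dorsal minus ventral would overstate it, because in this model dermal melanin on the shaded face drops below unirradiated levels while the exposed face gains, and subtraction counts both changes as added pigment.

We will score dermis and epidermis separately on each face, then compare each face, and the sum of both, with its counterpart in controls. The modellers will receive the dorsal dermal difference from controls as a local load. We will describe it as a whole-ear gain only if the dermal sum also rises.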